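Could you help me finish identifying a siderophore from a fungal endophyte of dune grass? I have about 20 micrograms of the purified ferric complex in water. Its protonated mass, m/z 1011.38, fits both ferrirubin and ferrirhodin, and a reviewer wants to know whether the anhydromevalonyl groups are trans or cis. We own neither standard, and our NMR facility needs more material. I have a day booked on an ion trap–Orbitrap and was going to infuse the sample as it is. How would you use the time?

Your compound still holds its iron, and in that state the two isomers fragment much alike. The free ligands break by different pathways, so removing the metal should give you an answer without chemical degradation.

1. Start with a portion, since these conditions were developed for milligram amounts. Heat it with excess 8-hydroxyquinoline at 60 °C for 30 minutes. Extract five times with chloroform, retain the water layer, and desalt it on C18.

2. Infuse in positive electrospray mode and look for a drop of 52.91 Da. Select [M+H]⁺ at m/z 958.47, avoiding metal adducts.

3. Fragment in the trap at about 35% normalized collision energy. Repeat at higher and lower settings to make sure the pattern holds.

4. Call it trans if a rich spectrum contains a strong 828.399 peak, likely over half the height of the base peak. This ion has lost internal hydroxyornithine (130.074 Da) but retains all three acyl groups. Expect acylhydroxyornithine loss at 716.35 too, and look for weaker losses of serine with an acyl group (759.39) or with acylhydroxyornithine (629.31).

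5. Call it cis if a sparse spectrum is dominated by successive 112.052 Da acyl losses at 846.42, 734.37 and 622.32, with little hydroxyornithine or serine loss.

6. Examine any 828 peak at a resolving power near 100,000. The cis ligand gives a minor ion at 828.410 by losing acyl plus water (130.063 Da). Subtract fragment from precursor, since differences tolerate calibration error better than absolute masses.

7. If the hydroxyornithine loss makes your reviewer suspect ester linkages, hold an aliquot at pH 12 for an hour. Survival argues against esters.

Report the geometry as assigned by MS/MS. The rule rests on very few compounds, its mechanism is unknown, and it is untested for mixed cis/trans molecules. If your spectrum falls between the patterns, obtain both standards and treat them identically.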